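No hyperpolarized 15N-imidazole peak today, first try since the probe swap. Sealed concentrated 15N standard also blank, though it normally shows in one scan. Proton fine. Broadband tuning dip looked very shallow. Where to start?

Start with the broadband channel's tuning and cabling. The blank standard and shallow dip suggest that little RF is getting into or out of the coil at the 15N frequency. Hold off on dissolutions until the standard is back.

1. Retune and match with the standard inserted and 15N selected (about 40.5 MHz on a 400). Use a wide sweep, since the shallow dip may be a cable resonance. The real one moves when you adjust the tuning. Confirm that this probe covers 15N, and check any range switch, slider settings or capacitor insert.

2. If it won't match, trace the cable from the broadband preamplifier to the correct probe port. Reseat the connectors, remove any leftover 13C filter and try a spare cable.

3. If the dip is good but the standard stays blank, check the routing and load this probe's pulse and power values, then recalibrate the 90 degree pulse. An inverse probe will be much less sensitive, so try more scans with a long delay.

4. If it still fails, try 13C on the same channel. Success points to the 15N tuning range or filtering. Refitting the old probe then separates a probe fault from a console or cable fault.

Avoid high-power pulses while the match is poor. Once the standard shows in one scan, do a final tune on your dissolution buffer at the usual volume, then repeat the imidazole.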